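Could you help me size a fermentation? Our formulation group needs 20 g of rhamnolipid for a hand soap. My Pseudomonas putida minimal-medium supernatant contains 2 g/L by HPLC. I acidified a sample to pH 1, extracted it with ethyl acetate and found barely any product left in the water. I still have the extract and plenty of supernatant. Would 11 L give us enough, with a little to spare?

Size the batch from what reaches the solvent. At pH 1, half or more may lodge in an interphase between the liquids, even though the water is depleted.

Extract a fresh portion at pH 3.0, correcting any overshoot, since straying either way can cost product. Assay the organic layer by HPLC. Calculate recovery R as organic concentration times measured organic volume, divided by starting mass. You need 20/(2 × R) liters of supernatant, plus a margin.

That pH rests on limited evidence, so if an interphase persists, compare recoveries at pH 2, 3, 4 and 5 before scaling up.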